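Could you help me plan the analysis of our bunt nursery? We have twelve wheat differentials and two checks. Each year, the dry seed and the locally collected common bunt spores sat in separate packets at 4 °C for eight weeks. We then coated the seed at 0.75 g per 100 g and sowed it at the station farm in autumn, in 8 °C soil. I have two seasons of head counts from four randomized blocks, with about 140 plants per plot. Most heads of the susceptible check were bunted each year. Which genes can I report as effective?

Bunt incidence reflects the growing environment as well as the wheat's genes and the fungus. For that reason, the field cutoff of 10% can condemn useful genes when inoculated seedlings are vernalized in constant cold and then raised indoors. Your eight weeks at 4 °C were simply dry storage, before any germination or infection. The plants grew in the field throughout, so the standard analysis is appropriate.

1. Work out 100 × bunted heads / total heads for each plot, treating a head as bunted if any spikelet is affected.
2. Summarize each line across blocks, keeping the seasons separate. Your susceptible check shows enough disease to make passes credible. Confirm that the resistant check stayed low.
3. Report a gene as effective if its line is at or below 10% in both seasons, and as overcome if it exceeds 10% in both.
4. Put close calls and disagreements between years into next autumn's nursery.

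State where the spores came from, because your conclusions cover that inoculum and do not extend to dwarf bunt.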